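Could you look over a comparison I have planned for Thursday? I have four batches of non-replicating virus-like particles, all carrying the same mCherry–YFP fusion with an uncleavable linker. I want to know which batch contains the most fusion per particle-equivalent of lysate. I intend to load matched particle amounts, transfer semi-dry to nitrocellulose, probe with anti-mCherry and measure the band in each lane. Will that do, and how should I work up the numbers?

Each band on your blot will come from full-length fusion that has left the gel, stuck to the membrane and bound the antibody. Its intensity reflects the amount loaded and the efficiency of those steps, so comparisons are simplest when every lane holds the same protein.

Anti-mCherry causes trouble when a cleavable mCherry–YFP reporter in particle lysates is scored by comparing free mCherry with the intact fusion. The cleaved fraction then comes out several-fold below the anti-GFP estimate. Your linker is uncleavable, however, and you will measure one full-length species throughout. How well free mCherry is detected never enters your calculation.

Run all four batches on one gel at the matched particle loads, and transfer and probe them together. Choose an exposure at which no band is saturated, subtract the local background, and divide each full-length signal by that of one batch chosen as the reference. You have no need for an anti-GFP lane or a release assay for this purpose. Go ahead on Thursday and compare the batches by those relative signals.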